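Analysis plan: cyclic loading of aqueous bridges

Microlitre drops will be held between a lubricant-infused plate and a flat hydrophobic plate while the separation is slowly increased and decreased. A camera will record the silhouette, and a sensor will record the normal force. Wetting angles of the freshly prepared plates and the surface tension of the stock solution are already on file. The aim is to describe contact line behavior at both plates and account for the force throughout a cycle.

The angles on file will serve only as a baseline. Oil can travel over the bridge and partly wet the flat plate, forming a ridge that pins. Assuming either a dry or a lubricated plate could therefore badly underestimate its angle range.

1. We will cycle the volume of a sessile drop on the flat plate before and after oil reaches it. A widened range will indicate ridge pinning. We will also estimate the oil's own contact angle, since a finite value implies partial wetting.

2. As the primary analysis, we will plot angle and radius against height separately for each end and direction. We expect the infused end to do nearly all the sliding at an almost fixed angle. The flat end should barely move, sweeping about twice its dry angle range in a sloping loop. We will not force plateaus onto it. Dyed oil will test for transfer, because the ridge may be too small to image.

3. Any simulation will include small ridges at both plates and use γ cos θ = γog cos θog − γod cos θod. Here θ is the apparent angle, og denotes oil–gas, od denotes oil–drop, and oil angles are measured through the oil at the plate. We will solve for θod at each height. Setting both oil angles to zero would assume complete lubrication.

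4. We will measure γ on an oil-cloaked pendant drop, since cloaking can lower it by around a quarter.

5. We will compare the sensor trace with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the contact radius and signed principal curvature radii at the same plate. We will record plate orientation, because an infused top plate can increase force hysteresis.

The ridge explanation is indirect and rests on a narrow range of materials at slow speeds. Simulations fed with measured angles cannot independently confirm it, so our interpretation will depend on the controls.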